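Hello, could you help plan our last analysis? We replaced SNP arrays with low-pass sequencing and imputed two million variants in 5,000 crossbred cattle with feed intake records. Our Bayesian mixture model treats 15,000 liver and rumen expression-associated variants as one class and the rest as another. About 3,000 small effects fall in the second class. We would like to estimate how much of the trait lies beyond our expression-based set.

Simulate feed intake on your own imputed genotypes and refit the model before interpreting those 3,000 effects. Sequence data offer many correlated substitutes for each causal variant, so a BayesRC-style fit can place hundreds or thousands of tiny effects outside a set that misses nothing. Yours could be leaked, real or a mixture.

Match the heritability, the 5,000 animals and both classes. Start with every causal variant in the expression set, then shift perhaps 10%, 25%, 50% and 75% outside, running replicates throughout. Compare counts by class and component with the means from several real-data chains, and report all compatible scenarios.

Should the all-inside runs resemble your data, the counts cannot show an outside contribution, though one may exist. Discount outside counts or variance only if those runs leak substantially. Well-supported large effects weakly linked to your set are firmer evidence, so also sum inclusion probabilities over 50 kb windows.

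These simulations assume the causal variants are present and accurately genotyped. State that limit, since imputation may not deliver it.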